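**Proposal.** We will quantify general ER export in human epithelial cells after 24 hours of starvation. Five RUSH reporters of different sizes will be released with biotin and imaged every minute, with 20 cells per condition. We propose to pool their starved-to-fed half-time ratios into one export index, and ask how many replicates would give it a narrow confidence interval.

**Review.** Pooling treats these reporters as independent witnesses, although one procedure launches them all. Averaging shrinks random scatter but leaves a common error intact. Repeated antibody surveys of protein binding on DNA illustrate this: they can keep missing the same sites, possibly because nearby machinery blocks detection each time.

Each of your half-times includes biotin entry and unhooking. If starvation retards those, the index will overstate slowing, and extra replicates will make it more convincing.

No number of RUSH replicates can establish a general defect. Independent cargoes can behave normally at 24 hours while RUSH is still late, though release has not been proved responsible. Please exchange two reporters for a self-aggregating FKBP cargo, triggered with 50 µM SLF, and endogenous SNAP-tagged ERGIC-53, which is untriggered. Add a 2-hour condition to check their sensitivity. Begin with three independent experiments, give each assay its own ratio and interval, and reserve the general claim for agreement among all three mechanisms.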